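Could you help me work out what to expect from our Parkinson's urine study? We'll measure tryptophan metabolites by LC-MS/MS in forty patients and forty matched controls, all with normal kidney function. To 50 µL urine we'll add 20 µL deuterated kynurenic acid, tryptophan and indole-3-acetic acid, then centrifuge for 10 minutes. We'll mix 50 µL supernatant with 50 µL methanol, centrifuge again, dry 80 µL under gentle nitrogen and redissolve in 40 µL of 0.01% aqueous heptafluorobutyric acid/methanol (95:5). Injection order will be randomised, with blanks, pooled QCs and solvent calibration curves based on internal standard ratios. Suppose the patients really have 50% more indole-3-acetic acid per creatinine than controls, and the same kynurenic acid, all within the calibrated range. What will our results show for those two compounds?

Both compounds have their own deuterated standards, added before the first spin. That matters because some analyte could be lost with the pellet, during drying or through incomplete redissolution. To bias your results, those steps would have to remove the natural compound differently from its labelled counterpart, and the two behave almost identically. Losing even 30% of each would leave their ratio unchanged. Neither acid is appreciably volatile under gentle nitrogen, and both groups get the same preparation.

Expect creatinine-normalised indole-3-acetic acid to be about 1.5 times the control level, and kynurenic acid to show a ratio near 1.0, with the usual sampling scatter for forty people per group.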